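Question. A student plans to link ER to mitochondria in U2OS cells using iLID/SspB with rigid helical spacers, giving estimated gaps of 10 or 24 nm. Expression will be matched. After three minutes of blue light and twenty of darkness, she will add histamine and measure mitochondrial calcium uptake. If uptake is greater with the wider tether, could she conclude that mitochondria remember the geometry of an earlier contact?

Model answer. The inference assumes that connectors of different lengths let go on the same schedule. Yet a junction made of many connectors can long outlive any single bond, and extra length may let more of them join in. If the wider tether is still holding the organelles together at twenty minutes, a present contact would be misread as the memory of a past one.

There is a specific reason to suspect this. At ER–plasma membrane contacts, longer rigid spacers speed formation, enlarge the contacts, slow recovery and raise the final plateau. That is opposite to the order predicted from effective concentration, and its mechanism is unproven. Whether mitochondrial contacts behave likewise has not been established.

She therefore cannot yet claim memory. She should follow contact area for each tether through the dark period, using wavelengths that do not activate iLID, and fit the decay with a free plateau. Histamine should be added only after both groups have demonstrably regained baseline. She should also compare peak areas, since even a lasting effect might reflect how much contact there was rather than its width.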